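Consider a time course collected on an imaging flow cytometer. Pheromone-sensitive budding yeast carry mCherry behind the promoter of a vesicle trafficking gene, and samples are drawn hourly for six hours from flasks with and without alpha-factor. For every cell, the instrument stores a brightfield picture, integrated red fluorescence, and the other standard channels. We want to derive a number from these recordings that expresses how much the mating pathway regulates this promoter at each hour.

Begin with what the detector collects. The measured signal is M = A + kPG, where A is autofluorescence, k is an instrument constant, P is the promoter's specific contribution, and G describes how much reporter the cell accumulates in general.

First, remove A. Measure reporter-free cells at the same hour and treatment, and subtract to obtain F = kPG. Inspect the pictures to ensure that shape gates have retained shmoos.

Second, divide treated by untreated. The constant cancels, leaving R = S × B, where S is the fold change in P and B is the fold change in G.

Reading R as regulation assumes that B equals one. Yet in sensitized yeast, pheromone can push B to around three or four. If B is four, a promoter whose contribution halves appears to double. B also rises with dose, requires Ste12, and persists in far1Δ cells, so none of those tests isolates S. Its mechanism is unresolved.

Third, find a proxy for G. The general gain accompanies changes in size and shape, which side scatter (SSC) reflects. If SSC is proportional to G, then N = F/SSC, calculated on a linear scale, is proportional to P. Hence N(treated)/N(untreated) estimates S.

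Fourth, test that assumption on your instrument. Sample strains with PGK1 and TDH3 promoters driving mCherry, matched for locus and background, at every hour. Their S should be about one, so their normalized ratios should be too. If they are not, scatter has failed to capture G.

Fifth, notice that when S is one, R equals B. The controls' raw ratios therefore supply a second estimate, S = R/B. For independent measurements, its relative error is approximately the square root of the summed squared relative errors of R and B.

Finally, report R alongside both estimates. Values near one indicate no detectable specific regulation. Confirm clear departures by measuring mRNA.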